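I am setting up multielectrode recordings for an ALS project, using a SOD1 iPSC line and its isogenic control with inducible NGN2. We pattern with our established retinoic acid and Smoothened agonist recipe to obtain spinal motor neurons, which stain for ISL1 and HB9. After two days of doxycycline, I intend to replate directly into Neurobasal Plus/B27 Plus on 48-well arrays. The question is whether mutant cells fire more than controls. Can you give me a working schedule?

Go ahead with Plus from the day of replating. That medium causes trouble when the goal is forebrain neurons, because freshly induced NGN2 cells remain sensitive to regional signals and respond by raising posterior genes such as HOXA1 and losing TBR1. Those cultures need a first week in Neurobasal with retinoid-free B27. You are making spinal motor neurons, which are meant to be posterior, so the wait is unnecessary.

1. Complete your established motor neuron patterning, handling both genotypes side by side.
2. Wash the cells and induce with 2 µg/mL doxycycline for two days.
3. Prepare Neurobasal Plus/B27 Plus with your normal maturation additives, doxycycline, 10 µM Y-27632 and 500 nM of the Notch inhibitor RO4929097.
4. Dissociate the cells and spot 30,000 per well, with dilute Matrigel, onto PEI-coated electrodes. Culture them in the medium you just prepared, and seed spare wells for staining.
5. Two days after replating, exchange 70% of the volume for the same medium.
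6. Five days after replating, treat with 1 µg/mL mitomycin C for one hour to suppress any cells that are still dividing. Replace all of it with Plus medium containing 100 nM RO4929097.
7. From day seven, feed with Plus, changing half every four to five days.
8. At about two weeks, stain the spare wells for ISL1 and HB9. Confirm that the two lines give similar proportions of motor neurons, since unequal yields could look like a difference in excitability.

Record both genotypes on the same plates, at the same ages and at a fixed interval after feeding. Begin in the second or third week and continue until activity levels off, letting your own cultures establish that timing. Repeat the comparison across independent differentiations before attributing any difference in firing to SOD1.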